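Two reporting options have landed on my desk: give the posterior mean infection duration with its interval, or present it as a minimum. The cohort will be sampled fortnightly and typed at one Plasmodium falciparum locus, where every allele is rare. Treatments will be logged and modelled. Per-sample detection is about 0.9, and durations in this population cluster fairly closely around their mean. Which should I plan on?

Treatment could truncate infections, but it will be recorded and allowed for.

Spaced visits and a single marker do make me ask whether something could end and return unrecognised, leaving the model to guess the boundaries. In vivax, same-genotype relapses let it divide long infections into short ones, which is why those estimates are read as lower bounds.

That needs a ready route for the same genotype to return. Falciparum has no dormant liver stage, and reinfection with a matching rare allele will be unusual. Its duration is generally recovered unless detection is poor or the Weibull shape is small, meaning very widely spread durations, and neither applies here.

I'll take the first option, fit the standard model without relapses, and report the posterior mean and credible interval as an ordinary estimate.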